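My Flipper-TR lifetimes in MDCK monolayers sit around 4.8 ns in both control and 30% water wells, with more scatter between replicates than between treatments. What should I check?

Check first whether differences between wells are hiding a small, transient response. A lifetime of 4.8 ns is plausible for MDCK, and 30% water may shift it by only a tenth of a nanosecond or so before the cells compensate. Image the same field before dilution and every 30 seconds afterwards for five minutes, alongside an isotonic addition.

In that session, also try 50 to 75% water and, separately, an extra 300 mM sucrose, which should clearly shorten the lifetime. If both work, your original shock was too mild or read too late. If only sucrose works, confirm swelling with a z-stack. The apical surface of tight MDCK monolayers is fairly impermeable to water, so try island edges or basolateral dilution on filters.

If neither works, look at the analysis. Mask the junctional membranes at a fixed height, since internalised dye has a shorter lifetime. Fit two exponentials and report the longer one, pooling at least 10,000 photons per region. Use 20 MHz so that the decay finishes, and keep count rates below pile-up.

To reduce scatter, match days since confluence and temperature, because both affect lipid packing. Stain with 1 µM for 15 minutes without serum, which extracts the probe, and keep that concentration in the diluent. If paired measurements remain flat despite swelling, cross-check by pulling tethers.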